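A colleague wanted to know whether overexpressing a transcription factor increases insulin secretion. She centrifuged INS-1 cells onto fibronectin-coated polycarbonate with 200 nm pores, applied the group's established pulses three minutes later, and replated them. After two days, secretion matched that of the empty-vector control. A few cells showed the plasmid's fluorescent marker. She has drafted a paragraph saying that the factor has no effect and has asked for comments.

Cells that have just been centrifuged onto pores still depend on surface chemistry to take up DNA, probably because they must adhere quickly to form a seal. With so short a wait, INS-1 cells receive little plasmid on polycarbonate, and fibronectin seems not to help, though that evidence is thin. Her secretion values therefore mostly describe untransfected cells. She should withhold the conclusion and switch to membranes carrying roughly 12 nm of atomic-layer-deposited alumina, which improves entry dramatically. Once an immediate reading of labelled plasmid confirms uptake, the secretion experiment is worth repeating.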